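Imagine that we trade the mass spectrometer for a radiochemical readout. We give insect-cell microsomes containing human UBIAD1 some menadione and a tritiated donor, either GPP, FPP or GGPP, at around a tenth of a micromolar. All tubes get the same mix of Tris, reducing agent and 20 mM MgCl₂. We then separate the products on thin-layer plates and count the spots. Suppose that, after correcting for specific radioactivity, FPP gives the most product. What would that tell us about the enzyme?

It would tell us that FPP wins in that mix. Identical tubes feel like a fair contest, but in this system magnesium pushes the contestants in opposite directions. Raise it toward 30 mM and you get more product from GPP and FPP, and less MK-4 from GGPP. All of that happens before you spot the plate, so changing detectors cannot rescue you.

What do you do? Give every donor its own series, with 0, 0.1, 1, 10 and 30 mM added MgCl₂. Above all, keep the zero, because that is your starting condition for GGPP. Activity there doesn't prove that the enzyme needs no metal, since microsomes can bring some along.

You must see these curves for yourselves, because laboratories disagree. The human enzyme purified from yeast and offered 10 µM GGPP is actually stimulated by magnesium, and it works best at neutral pH. So try both pH 7.0 and 8.5.

Then present two comparisons, one in a common buffer and one with each donor at its best, and write the magnesium concentrations on both.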